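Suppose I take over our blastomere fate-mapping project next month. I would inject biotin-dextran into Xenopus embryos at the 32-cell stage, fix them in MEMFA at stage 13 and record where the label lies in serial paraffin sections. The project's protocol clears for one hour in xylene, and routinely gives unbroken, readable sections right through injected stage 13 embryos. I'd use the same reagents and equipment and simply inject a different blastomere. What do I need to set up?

For yolk-rich embryos this young, I know that fear of brittleness can lead people to clear too briefly, and that histologists' experience favours a night in xylene. I would turn to that if I were starting from scratch or losing sections. What decides it here is that one hour already delivers every section from injected stage 13 embryos, fixed and handled just as mine will be. Choosing another blastomere leaves that preparation unchanged. I'll order the tracer, pull some needles and follow the project's protocol as written.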